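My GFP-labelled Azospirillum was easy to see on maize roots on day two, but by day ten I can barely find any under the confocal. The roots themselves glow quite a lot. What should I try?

Most likely the cells have thinned out, as Azospirillum often does, and autofluorescence hides the rest. Plasmid loss comes next, if your GFP is plasmid-borne, followed by dim, starved cells.

To distinguish these, plate crushed day-ten roots on Congo red medium with and without your antibiotic, and check Azospirillum-like colonies for fluorescence.

- If counts are below roughly 10⁵ per gram, cells will be hard to find. Search root hairs and lateral root junctions on the oldest roots.
- If many colonies are nonfluorescent and antibiotic-sensitive, use a stabilised plasmid or chromosomal insertion.
- If green colonies are plentiful, collect a narrow band around 500 to 530 nm, or spectrally unmix against an uninoculated root. Image fresh mounts, rinsed gently.

If background still wins, try strongly expressed mScarlet-I, since roots usually glow less in red.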